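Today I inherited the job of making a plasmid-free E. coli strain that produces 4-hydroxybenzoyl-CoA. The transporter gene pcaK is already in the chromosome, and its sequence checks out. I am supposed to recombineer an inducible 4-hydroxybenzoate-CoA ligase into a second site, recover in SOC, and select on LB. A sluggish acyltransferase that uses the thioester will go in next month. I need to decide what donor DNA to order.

The short cassette tempts me, but it would complete uptake and activation with no outlet. Promoter leak and trace acids from yeast extract could strand CoA as thioester, costing me the correct integrants.

I will order a longer donor carrying both ligase and consumer. Even our sluggish acyltransferase may match a trace flux, provided E. coli supplies its acceptor. Otherwise, I will use a weakly expressed thioesterase. Afterward, I will verify uptake and ligase activity.

I am extrapolating from benzoate plasmids, so comparing ligase-only recovery on defined and rich media would test my reasoning.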